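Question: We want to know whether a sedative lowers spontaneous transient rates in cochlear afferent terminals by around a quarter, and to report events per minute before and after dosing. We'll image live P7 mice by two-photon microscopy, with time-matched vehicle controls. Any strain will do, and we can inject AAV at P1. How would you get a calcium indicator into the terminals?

Best answer: Most people would warn about the preparation running down, but your vehicle controls will account for that. I'd think harder about seeking a modest change in counts from objects that give so little light. When labelling is faint, only the biggest signals emerge from the noise, leaving a small and unrepresentative sample. Dim terminals would give you a falsely low starting rate and hardly any events for the sedative to remove, so you could wrongly call it harmless.

Use a transgenic, either Snap25-GCaMP6s or Cre-dependent GCaMP6f with NeuroD1-Cre. Although jGCaMP8f is newer, delivering it neonatally by AAV9 costs you about nine tenths of the detected rate, probably through poor expression. That is tolerable for an all-or-nothing comparison, but your question needs a sound baseline. Record the same terminals for at least five minutes in each condition, and check that pre-dose rates average around one or two pooled transients per minute per hair cell.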